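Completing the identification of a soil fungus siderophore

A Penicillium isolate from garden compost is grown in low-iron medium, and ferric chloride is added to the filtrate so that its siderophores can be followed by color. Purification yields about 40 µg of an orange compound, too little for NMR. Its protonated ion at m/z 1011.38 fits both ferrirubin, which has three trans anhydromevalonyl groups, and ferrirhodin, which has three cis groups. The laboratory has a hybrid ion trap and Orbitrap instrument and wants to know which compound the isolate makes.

Remove the iron before fragmenting the molecule. The two iron complexes give similar MS/MS spectra, whereas the free ligands break by different routes, which usually makes chemical degradation unnecessary.

1. Heat a portion of the aqueous sample with excess 8-hydroxyquinoline at 60 °C for 30 minutes. Hold the rest back, because these conditions were developed for milligram amounts.

2. Extract five times with chloroform, retain the aqueous layer, and desalt it on C18.

3. Infuse in positive electrospray mode. Confirm a decrease of 52.91 Da, and isolate [M+H]⁺ at m/z 958.47, avoiding metal adducts.

4. Fragment in the trap at about 35% normalized collision energy. Repeat at higher and lower settings to see that the pattern holds.

5. Assign trans if there is a strong ion at m/z 828.399. It arises by loss of an internal hydroxyornithine residue (130.074 Da) with all three acyl groups retained. The spectrum should be rich, including loss of acylhydroxyornithine (716.35) and weaker losses of serine with an acyl group (759.39) or with acylhydroxyornithine (629.31).

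6. Assign cis if the spectrum is sparse and dominated by successive acyl losses of 112.052 Da, at 846.42, 734.37 and 622.32, with little loss of hydroxyornithine or serine.

7. Verify any peak at 828. The cis ligand gives a minor ion at 828.410 by losing an acyl group plus water (130.063 Da). Use a resolving power near 100,000 and measure the difference from the precursor, which is less sensitive to calibration error than the absolute mass.

Loss of an internal residue can suggest an ester-linked siderophore, but survival for an hour at pH 12 argues against that reading.

Report the geometry as assigned by MS/MS. The rule rests on very few compounds and is untested for mixed cis/trans molecules or other siderophore families, so obtain standards if the pattern is intermediate.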